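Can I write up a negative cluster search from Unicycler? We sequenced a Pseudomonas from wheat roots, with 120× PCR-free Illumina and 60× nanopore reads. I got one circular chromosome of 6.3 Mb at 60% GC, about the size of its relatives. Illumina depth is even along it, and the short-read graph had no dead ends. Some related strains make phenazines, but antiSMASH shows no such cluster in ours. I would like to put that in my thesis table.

Yes, the standard search and a plainly worded table entry will do.

The time to worry is when GC is extreme. Unicycler starts from an Illumina graph and uses long reads mostly to untangle it, so regions that the short reads barely sampled may never reach the output. Above 70% GC, that can cost whole clusters, even with deep PCR-free libraries and plenty of nanopore data. In that case you would assemble the long reads separately, polish as needed, and align the two assemblies before claiming any absence.

Your genome is 60% GC, where this dropout is not expected. Coverage gaps would also leave dead ends in the short-read graph, and yours has none. I would finish like this:

1. Confirm that antiSMASH received the complete assembly, and look through its partial or unclassified calls.
2. Take the phenazine operon and its neighbouring genes from the closest producer, and search your assembly with BLASTN. A nucleotide search catches genes that annotation overlooked.
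3. Inspect the hits. An isolated match to a related metabolic gene does not amount to an operon. If the producer's flanking genes lie next to each other in your strain, note that.
4. If the operon is not found, write "not detected in the closed Unicycler assembly", and give the software versions and search settings.

That wording states exactly what you tested. Reserve the bare word "absent" for cases where a long-read assembly and the raw reads agree.

Experience with hybrids is mixed between labs, and they can be nearly complete from roughly 30% to 68% GC, so there is no sharp cutoff. Check each new isolate for yourself. Mapping its raw long reads to a producer's genome is a quick test if its graph or depth ever looks doubtful.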